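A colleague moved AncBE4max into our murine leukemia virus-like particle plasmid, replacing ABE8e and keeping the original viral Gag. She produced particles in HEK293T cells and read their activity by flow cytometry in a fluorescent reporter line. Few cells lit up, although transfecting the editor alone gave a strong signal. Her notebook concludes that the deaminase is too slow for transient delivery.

That conclusion is premature. Gag and editor are translated together, so Gag's native coding sequence can restrict an otherwise well-expressed editor. Fast ABE8e may simply have tolerated poor loading. She should give the fusion's Gag human-optimized codons, preserving its amino acids and leaving the helper alone. This can roughly double packaged editor, though editing gains vary by target. She should then produce both versions together, compare Cas9-to-p30 ratios by ELISA, and repeat the cytometry at matched doses. If cargo and reporter signal both rise, supply was limiting.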